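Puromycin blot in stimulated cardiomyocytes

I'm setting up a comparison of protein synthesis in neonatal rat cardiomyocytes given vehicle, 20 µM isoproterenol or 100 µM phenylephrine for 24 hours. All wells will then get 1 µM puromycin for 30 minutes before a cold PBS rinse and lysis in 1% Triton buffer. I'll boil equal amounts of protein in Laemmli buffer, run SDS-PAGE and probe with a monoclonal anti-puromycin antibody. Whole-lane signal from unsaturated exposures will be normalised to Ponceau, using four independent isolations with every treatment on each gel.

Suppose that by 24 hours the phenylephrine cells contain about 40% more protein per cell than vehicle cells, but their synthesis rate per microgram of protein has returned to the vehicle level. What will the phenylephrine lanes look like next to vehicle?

Puromycin enters translating ribosomes and is joined covalently to nascent chains. A 30-minute pulse at 1 µM therefore labels a smear of polypeptides whose total signal reflects synthesis during that half hour. Protein accumulated over the preceding day adds mass to the lysate but carries no label.

Could puromycin sticking to old protein, or the antibody binding unlabelled protein, blur that distinction? Free or loosely bound puromycin will not stay with proteins through rinsing, boiling in SDS and electrophoresis. Background from the monoclonal is normally faint beside the labelled smear, and it would be similar in equally loaded lanes. Neither should change this comparison.

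What determines the result is that you load equal protein and normalise to Ponceau, so the blot measures synthesis per microgram. Each phenylephrine cell has 1.4 times as much protein and, at the same rate per microgram, makes about 1.4 times as much new protein. However, its lane contains material from only about 1/1.4, or 71%, as many cells. Those factors cancel, and the greater synthesis per cell would appear only if you expressed the signal per cell.

The phenylephrine lanes will look essentially like the vehicle lanes, with similar Ponceau staining, a puromycin smear of the same overall intensity and a normalised ratio of about 1.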